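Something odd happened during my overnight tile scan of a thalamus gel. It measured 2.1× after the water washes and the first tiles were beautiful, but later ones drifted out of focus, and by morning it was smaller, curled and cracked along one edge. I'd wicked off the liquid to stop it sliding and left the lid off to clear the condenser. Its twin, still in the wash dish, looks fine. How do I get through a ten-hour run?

Your gel dried out. It is almost entirely water, so with the liquid removed and the lid off it shrank out of focus, then curled and cracked. The healthy twin says the preparation is fine. For ten hours, you need the gel both stuck down and wet.

1. Coat a glass-bottom dish with 0.1% poly-L-lysine for about 20 minutes, rinse three times with water and let it dry. The negatively charged gel will grip this surface.

2. Use the twin, and check which face holds the tissue before mounting. Wick that face briefly, lay it on the coated glass and give it a minute or two to attach. Try to place it once, because sliding weakens the grip.

3. Gently cover it with the same water it equilibrated in. PBS or other salty solutions would shrink it. For extra security, first surround the edges with lukewarm 2% low-melting agarose made in water and let that set.

4. Close the dish and seal it with Parafilm. On an inverted microscope, fluorescence doesn't need the condenser, so raise it or tilt the arm back. If that trips the laser interlock, use a large coverslip or plastic film as a low lid.

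5. Let everything settle on the stage for 30 to 60 minutes with any heating off. Image a landmark twice, 15 minutes apart, and start when it holds still.

6. Use hardware focus stabilization if available, 10 to 15% tile overlap and some spare depth at both ends of the stack. A water objective needs a dispenser or water-matched immersion oil, since its droplet will also evaporate.

Reimage the first tile at the end. Changed spacing between landmarks means shrinkage or swelling, while a uniform shift means slipping or stage drift. If movement persists, scan in two-hour blocks and refocus between them.

The damaged gel may swell back in water and is useful for rehearsing the mount, but I wouldn't take measurements from it or from last night's later tiles.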